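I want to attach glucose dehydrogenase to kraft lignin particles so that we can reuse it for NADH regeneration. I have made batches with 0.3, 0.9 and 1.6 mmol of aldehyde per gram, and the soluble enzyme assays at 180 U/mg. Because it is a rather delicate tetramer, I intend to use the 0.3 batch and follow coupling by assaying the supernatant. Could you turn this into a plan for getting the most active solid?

Make the 1.6 mmol/g batch your first choice. Sparse aldehydes limit distortion on an inert support, but lignin adsorbs protein itself. Low density can cut recovered activity sharply, probably because the exposed hydrophobic backbone does more harm than extra covalent bonds.

1. Offer each batch 5 mg of protein per gram for the same time. Evidence for the density effect is thin, so keep all three in the comparison.
2. Include portions reduced with sodium borohydride and washed before enzyme is added. Substantial binding to these reveals noncovalent adsorption.
3. Wash the solids and rank them by units per gram. Divide units per milligram of bound protein by 180 to obtain recovered activity. The supernatant may empty completely whether the bound enzyme works or not.

If uptake is high, recovery is poor and the controls bind strongly, coat the aldehyde lignin overnight in 10 mg/mL polyethyleneimine at pH 10. Reduce with borohydride, wash, and bind enzyme for one hour in 10 mM phosphate at pH 8. Even then, expect to lose most of the activity.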